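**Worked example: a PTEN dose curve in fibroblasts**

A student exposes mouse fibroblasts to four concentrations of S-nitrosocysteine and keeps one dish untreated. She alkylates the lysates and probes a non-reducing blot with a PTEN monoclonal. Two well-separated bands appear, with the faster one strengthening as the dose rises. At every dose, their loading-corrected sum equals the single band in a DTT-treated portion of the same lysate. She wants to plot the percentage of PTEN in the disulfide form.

A ratio of two bands is trustworthy when the antibody responds equally to both forms. That assumption can fail after S-nitrosocysteine. With at least one monoclonal, the reduced band fades without a corresponding gain in the faster band, probably because oxidation hides the epitope. The summed signal then falls short of the DTT-treated signal, and oxidation must be followed as loss of the reduced band.

In this example, the two bands add up to the DTT-treated signal at every dose. Reduction uncovers no hidden PTEN, so the student should use the ordinary within-lane ratio. She proceeds as follows.

1. Select an exposure in which both bands lie within the detector's linear range. Saturation of the stronger band would exaggerate the weaker band's share.
2. Identify the reduced form by its alignment with the DTT-treated band. The faster band, which disappears on reduction, is the disulfide form.
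3. Draw equal-sized boxes around the two bands, and subtract local background from each.
4. Calculate **percent oxidized = 100 × oxidized/(oxidized + reduced)** for each sample that received no DTT. No further loading correction is needed, because both values come from one lane.
5. Apply the same calculation to the untreated dish, which gives the basal level.
6. Repeat the experiment with independent cultures, and plot the individual percentages and their mean against concentration.

The axis should be labeled as the percentage of PTEN in the faster-migrating disulfide form. A modification that changes neither mobility nor detection would be counted with the reduced band, so the curve does not describe every possible change to PTEN's cysteines.

The agreement between the summed bands and the DTT signal applies to this pairing of antibody and oxidant, and it would need checking again for another. For the present question, the ratio is sufficient.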